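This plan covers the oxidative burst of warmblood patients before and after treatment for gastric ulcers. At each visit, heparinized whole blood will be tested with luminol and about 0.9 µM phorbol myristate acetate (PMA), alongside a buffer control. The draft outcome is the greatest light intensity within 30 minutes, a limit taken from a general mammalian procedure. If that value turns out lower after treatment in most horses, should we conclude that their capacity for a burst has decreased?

The usual first step would be a paired test on the 30-minute values, with a drop read as reduced capacity. We will not draw that conclusion. In such patients this assay peaks at around 50–60 minutes, so the draft outcome falls on the rising part of the curve. A lower value there could mean a smaller burst or an equally large one that comes later. We will separate these possibilities as follows.

1. Samples will be set up within 30 minutes of collection, using 10 µl of blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA, with buffer replacing PMA in the control. Tubes will stay dark at 37.5 °C between readings. These conditions are usable but have not been shown to be optimal, and they will be identical at both visits.

2. Readings will be taken at 5-minute intervals for 90 minutes, and for longer whenever a curve has not clearly turned downward. The cause of the late peak is unknown, and this rule does not depend on it.

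3. Because the interpretation hangs on timing, we will first follow blood from three or four horses for up to 120 minutes. Each will have an additional tube with ten times the PMA and matched solvent. If that tube peaks much earlier, the chosen duration will apply only to our study dose.

4. From control-subtracted curves we will obtain peak height, peak time and area, using the same period for both visits. A curve that ends at its highest value will count as incomplete and will need a fresh sample.

5. Each measure will be compared within horses, with a confidence interval for the change.

If the peak comes later with similar height and area, we will report a slower response. We will report a smaller burst only if peak height or area is lower in curves recorded through their decline.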